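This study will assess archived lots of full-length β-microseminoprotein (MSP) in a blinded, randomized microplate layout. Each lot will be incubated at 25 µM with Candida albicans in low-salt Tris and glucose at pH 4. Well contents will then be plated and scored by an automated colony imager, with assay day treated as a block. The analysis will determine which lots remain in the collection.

No lot will be rejected solely for matching buffer, because MSP can appear inactive without added calcium yet kill in the presence of EDTA. Every block will therefore include buffer, 25 µM EDTA, and each lot with and without 25 µM EDTA. We will calculate survival as MSP counts over buffer counts, and as combination counts over EDTA-only counts. Blocks in which EDTA alone kills will be repeated with less. Lots failing both comparisons in a verified assay will undergo integrity checks. Lots killing only in combination will be retained and catalogued as requiring EDTA.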